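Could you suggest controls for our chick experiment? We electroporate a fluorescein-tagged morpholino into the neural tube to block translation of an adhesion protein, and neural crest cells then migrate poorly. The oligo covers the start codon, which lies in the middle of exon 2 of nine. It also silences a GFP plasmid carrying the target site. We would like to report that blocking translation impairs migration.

Your main missing control is RT-PCR of the endogenous transcript. Exon 2 is internal, and an oligo bound there can make the spliceosome skip it, start codon included. An intronless GFP reporter cannot reveal this.

1. Confirm the target's genomic position. Crossing an exon–exon junction would be no safer, since roughly 12 consecutive paired bases can cause intron retention, although evidence for that is limited.
2. Collect fluorescent tissue at your phenotyping dose, alongside tissue given a control morpholino.
3. Amplify from exon 1 to exon 3. Skipping subtracts the length of exon 2, while retention adds the intron's length. Long introns need an intronic primer.
4. Accept a larger product only if it withstands DNase, requires reverse transcriptase, and exceeds the control level. Sequence any new band.
5. Quantify normal message against a reference, because decay can hide abnormal RNA.
6. Reproduce the migration defect with a non-overlapping oligo, and examine splicing of close paralogues.

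Splicing may prove normal. If it changes, you cannot credit the defect to blocked translation alone.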